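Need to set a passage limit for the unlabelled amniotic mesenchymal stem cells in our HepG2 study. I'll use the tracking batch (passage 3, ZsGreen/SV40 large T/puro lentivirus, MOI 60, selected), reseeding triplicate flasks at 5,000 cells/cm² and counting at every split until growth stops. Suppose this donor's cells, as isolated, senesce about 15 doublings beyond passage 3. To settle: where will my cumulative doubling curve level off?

Could labelling make this batch unrepresentative? ZsGreen and puromycin selection alone would probably shift growth only modestly, but this vector also carries SV40 large T. That disables p53 and Rb, which enforce the very arrest I want to measure, and selection means essentially every surviving cell carries it. These cells should divide past their normal senescence point until telomere erosion causes crisis, and rare clones may escape even that. I should therefore set the limit by counting unlabelled cells from the same donor, staying well short of their slowdown. The tracking batch's curve will not level off at 15 doublings. It will probably run on for roughly tens more, and may never plateau.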